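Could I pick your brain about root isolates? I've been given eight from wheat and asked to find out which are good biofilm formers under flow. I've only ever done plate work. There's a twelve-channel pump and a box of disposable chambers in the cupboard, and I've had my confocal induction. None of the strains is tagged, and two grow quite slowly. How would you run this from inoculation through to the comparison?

I'd run all eight together, one per channel, with a known biofilm former, a sterile blank and two duplicates. Do three independent runs, shuffling positions.

1. Find one medium they all grow in, such as tenth-strength TSB at 25 °C. Start the slow pair a day or two early.

2. Assemble with sterile tubing and bubble traps, and run medium overnight to find leaks. Keep it at the chamber temperature to limit bubbles.

3. Adjust cultures to OD600 0.05. Stop the pump, clamp upstream, inject enough to fill each channel and leave for one to two hours, coverslip down.

4. Start the flow at about 3 ml/h for a 1 by 4 mm channel. Twelve channels will use nearly a litre daily.

5. At 72 hours, flush each channel identically with faster-flowing medium, since growth flow can leave settled cells that flatter poor formers. Look before and after, as fragile biofilm can go too.

6. Stain with 5 µM SYTO 9 for 20 minutes in the dark, adding propidium iodide to flag damaged cells, then rinse gently. No tags are needed.

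7. Take six to eight stacks per channel at preset positions, using 40x and 1 µm steps.

8. Measure biovolume, thickness and coverage in BiofilmQ or COMSTAT, treating each run as one replicate. Check against transmitted light, since species stain unevenly.

Treat flushing and staining as an endpoint, and give the slow pair the duplicate channels so that you can image those at five or six days. That separates slow growth from poor biofilm formation. Practise once with just two strains first, finding a flush that clears drifting cells without tearing your known former's biofilm.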